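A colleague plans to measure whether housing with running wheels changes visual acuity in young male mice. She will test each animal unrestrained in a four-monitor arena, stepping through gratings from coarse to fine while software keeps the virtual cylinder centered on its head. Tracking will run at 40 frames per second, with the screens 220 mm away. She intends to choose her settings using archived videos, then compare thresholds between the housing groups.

Most of us would start as she does, replaying video and picking whatever keeps the cylinder closest to the head. That rewards the fastest setting and hides its drawback, because a recorded mouse cannot respond. Live mice appear agitated by quick shifts, and sometimes each reaction pulls the cylinder along and prompts the next. Startle from the movement itself is the leading explanation, but erroneous tracker jumps have not been excluded. Whether thresholds change is also unresolved.

I recommend low-pass filtering the center coordinates alone, with rotation and scoring angles left out. This is enough to end the loop, even if it is not demonstrably superior to better tracking. A 20-frame moving average, half a second on her camera, is a sensible start. She should log head and center with live animals and lengthen it in small steps until the back-and-forth disappears. If the center trails by 11 mm, spatial frequency errs by up to about 11/220, or 5%.

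She should proceed with the shortest window that achieves this, identical for both housing groups.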